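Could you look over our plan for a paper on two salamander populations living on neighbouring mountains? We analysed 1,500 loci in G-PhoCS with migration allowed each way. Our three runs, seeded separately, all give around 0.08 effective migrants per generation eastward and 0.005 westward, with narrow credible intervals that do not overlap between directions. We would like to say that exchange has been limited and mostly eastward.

Go ahead with that interpretation. G-PhoCS estimates can swing in size and direction between runs when either rate exceeds roughly one effective migrant per generation, probably because the populations then behave almost as one. Your larger estimate is more than tenfold below that level, and your chains agree.

Tabulate both directions for every run with their credible intervals, and state that you used Nm = M × θ / 4, with θ belonging to the receiving population. Then describe gene flow as low and predominantly eastward under the fitted model.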